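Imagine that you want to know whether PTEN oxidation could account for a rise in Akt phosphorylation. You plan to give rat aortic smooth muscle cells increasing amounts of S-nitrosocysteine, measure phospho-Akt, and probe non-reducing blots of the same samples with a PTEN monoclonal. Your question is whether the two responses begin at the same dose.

Compare each lysate with and without DTT before you line up those curves. In this system, at least one monoclonal detects oxidized PTEN poorly, so the oxidized-to-total ratio reads low. You could wrongly conclude that Akt responds before PTEN oxidizes. Check your own antibody by normalizing to total protein and adding up the PTEN bands without reductant. If they match the DTT signal at every dose, keep the ratio. If they fall short and DTT restores the control level, plot phospho-Akt against loss of reduced PTEN relative to untreated cells.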